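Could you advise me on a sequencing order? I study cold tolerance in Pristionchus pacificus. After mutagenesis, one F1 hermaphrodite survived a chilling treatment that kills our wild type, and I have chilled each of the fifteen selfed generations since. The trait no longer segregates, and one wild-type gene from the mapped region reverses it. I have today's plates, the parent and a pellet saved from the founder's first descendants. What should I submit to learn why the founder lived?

The usual choice is today's line, filtered for homozygous variants, but it may have lost half the explanation. Two recessive loss-of-function mutations, both heterozygous, can jointly protect an F1. Repeated chilling can fix whichever works alone when homozygous, letting a partner with inviable homozygotes vanish. Your stable trait and rescue cannot exclude this.

Submit the early pellet and the parent. Keep heterozygous calls, including low-fraction changes in essential genes. Then recreate the leading allele and chill its heterozygotes. If they survive as the founder did, one gene is enough. If they die, test early candidates with it as double heterozygotes.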